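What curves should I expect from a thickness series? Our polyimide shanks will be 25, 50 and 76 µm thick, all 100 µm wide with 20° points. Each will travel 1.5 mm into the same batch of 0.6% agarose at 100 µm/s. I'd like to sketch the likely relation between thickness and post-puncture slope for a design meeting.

Best answer: You're varying a dimension that sets how an object first contacts the material it must break. Gradual changes of that kind can flip the pattern of fracture, so the response may jump where you expected a trend.

A pointed flat shank first touches along an edge as long as its thickness. Your thickest design is therefore effectively blunter, despite the shared angle. A line drawn through three averages could overstate the penalty at 50 µm and hide the worst runs at 76 µm.

I'd sketch nearly horizontal traces for the two thinner shanks, which tend to cut straight cracks and finish at a few tenths of a millinewton. Draw two possibilities for the thickest: another flat trace, and one tens of times steeper, where conical cracks form and gel is compressed ahead.

Label the sketch provisional, because experience differs between labs and friction can tilt any of these curves. To check it, film full-depth pilots of all three with 2 mg/mL DiI in ethanol to show the cracks. Measure withdrawal force to assess friction, and sort trials by the crack you see before averaging their slopes.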